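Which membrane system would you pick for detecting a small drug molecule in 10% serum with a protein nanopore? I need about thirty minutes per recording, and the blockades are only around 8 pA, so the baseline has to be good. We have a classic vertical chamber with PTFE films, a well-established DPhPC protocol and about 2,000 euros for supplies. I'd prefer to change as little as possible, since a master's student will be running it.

I'd keep your chamber and PTFE films and switch to a hybrid of DPhPC and a short PBD-PEO diblock copolymer. Serum often destabilises plain DPhPC, while hybrids tolerate it better and still accept many protein pores. The student's routine barely changes, and the polymer should cost a few hundred euros.

For the first attempt, I'd use these conditions:

- Choose a polymer of about 1 kDa, since thicker membranes hinder insertion. Mix it 1:1 by mass with DPhPC, at 5 to 10 mg/mL total in pentane for folding.
- Use a 50 to 100 µm aperture, lightly pretreated with 1% hexadecane in pentane. Smaller holes are quieter and last longer. If your DPhPC pretreatment includes silicone oil, leave it out and start with a fresh film and clean chamber, since it can make these hybrids leak even when DPhPC seals well.
- Insert a single pore in clean buffer, flush out spare protein and record a baseline. Then add spun, filtered serum to the grounded side, mixing gently without moving the liquid level past the aperture.
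- Start with a 1 to 2 kHz filter and 10 to 20 kHz sampling. Aim for about 1 pA RMS or less with a threshold near 5 pA. Events shorter than about half a millisecond will need more bandwidth.

Before committing, run three hybrids and three DPhPC membranes for thirty minutes each in drug-free serum. If DPhPC stays quiet throughout, simply keep it. With a pore inserted, these blanks also reveal whether serum components mimic your 8 pA events, which a tougher membrane won't fix.

There are good fallbacks, depending on what goes wrong:

- If pores won't insert, reduce the polymer to about 25%.
- If serum clogs the pore, pass samples through a rinsed 3 or 10 kDa centrifugal filter. This may also let you stay with DPhPC, but it removes protein-bound drug, so check recovery.
- If membranes still rupture, try a smaller aperture and lower voltage before buying new hardware.

Make your calibration standards in the same 10% serum, because albumin binding can lower the event rate considerably.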